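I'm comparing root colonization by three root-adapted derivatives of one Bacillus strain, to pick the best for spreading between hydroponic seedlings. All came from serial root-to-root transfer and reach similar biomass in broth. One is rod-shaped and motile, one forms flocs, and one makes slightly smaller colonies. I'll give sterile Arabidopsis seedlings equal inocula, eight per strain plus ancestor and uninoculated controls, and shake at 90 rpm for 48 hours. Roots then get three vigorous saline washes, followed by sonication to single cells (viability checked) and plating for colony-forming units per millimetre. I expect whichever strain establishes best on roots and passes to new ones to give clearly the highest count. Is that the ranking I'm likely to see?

Let's follow what has to happen for a cell to end up in your count. Similar broth biomass makes a large general growth difference unlikely, so the slightly smaller colonies don't worry me much. Flocs could make many cells plate as one colony, but you're sonicating to single cells and checking viability, which deals with that at harvest.

Now, the shaking aerates the medium, but it also carries bacteria to the root. With a seedling sitting in an inoculated, mixed suspension, a swimmer loses much of its advantage in finding it. And no strain ever has to leave one root to reach another.

Then come the washes. They're there to remove planktonic carry-over, but three vigorous rounds also select for how tightly cells hold on. The floc former might build a large, loosely anchored mass that comes off in pieces, while the motile strain might keep much of its population in an easily released layer. Those cells would be discarded before sonication could recover them, and they are plausibly the very cells that would seed the next seedling. Alternatively, the floc former's matrix might anchor it so well that it tops the count while shedding very little. I can't tell which from its appearance.

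Does their history rescue the comparison? Serial root-to-root transfer rewarded the whole cycle of attaching, growing, leaving and attaching again. The three derivatives may have improved different parts of that cycle, so their shared origin doesn't make firm attachment a proxy for spread. Eight seedlings and the ancestor will help you measure differences in retention, but they can't reveal a step the assay leaves out.

So I wouldn't count on the ranking you expect. You would be ranking wash-resistant cells at 48 hours, and the best spreader could come out level with the others or below them.

I'd make the choice with a transfer step instead. Colonize the seedlings as planned, rinse them gently and identically, and move each into fresh medium with a sterile recipient seedling, using the spacing and water movement of your hydroponic system. After a fixed interval, give the recipients the same gentle rinse, sonicate and plate, and pick the strain that puts the most cells on the new roots.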